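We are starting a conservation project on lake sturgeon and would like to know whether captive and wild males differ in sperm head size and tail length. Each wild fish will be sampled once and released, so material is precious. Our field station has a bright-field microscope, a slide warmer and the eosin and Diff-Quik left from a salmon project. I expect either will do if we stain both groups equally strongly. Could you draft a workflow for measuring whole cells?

Settle the stain using captive milt before you sample any wild fish. Both of your stains can swell Russian sturgeon sperm heads, Diff-Quik even after fixation, and shortening the exposure sacrifices visibility. Your species may share this response. Equal treatment would then leave both groups with exaggerated head sizes.

Make Spermac your first candidate, because in Russian sturgeon it reveals tails while keeping realistic head dimensions. Smears spend 5 minutes in the kit fixative and 15 minutes air-drying on your warmer at 37 °C. Next come A, B and C, each for 1 minute and each followed by a tap-water rinse. Photograph the dried slides at 1000×.

That recipe rests on limited work in a different species, so verify it. Compare stained heads with unstained cells from the same male or with lake sturgeon electron microscopy values, and make sure tails end distinctly. Reject any preparation that rounds or widens the heads, however good its contrast.

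Once satisfied, measure about 30 cells from every male, using the same head and tail boundaries in both groups.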